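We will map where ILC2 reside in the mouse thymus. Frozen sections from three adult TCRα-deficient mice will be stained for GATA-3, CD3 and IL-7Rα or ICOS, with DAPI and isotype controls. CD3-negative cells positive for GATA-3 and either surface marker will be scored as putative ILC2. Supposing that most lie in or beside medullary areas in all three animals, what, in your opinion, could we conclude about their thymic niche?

I start from how thymic sections are normally read. The usual landmarks come from wild-type tissue, where a dense cortex surrounds a looser medulla full of CD3-bright, single-positive thymocytes. Those cells also drive expansion of the medullary epithelium. TCRα-deficient thymocytes arrest at the double-positive stage, so these mice have a large cortex and only small medullary islands. That removes many GATA-3-positive, IL-7Rα-positive T cells that could confuse scoring, but it also alters the compartment I want to map.

Could that create a medullary location that normal mice lack? ILC2 would have to live elsewhere normally and move towards the medulla precisely when it becomes scarce. That seems unlikely. The remaining islands still contain medullary epithelium, and a shrunken medulla should, if anything, leave more ILC2 stranded in the cortex. Finding most of them around so small a fraction of the section would suggest a real preference. The defect could more easily shift the balance between cells inside the medulla and those at its edge, so I would not interpret that distinction. Because the usual landmarks are weaker, I would outline the islands with keratin 5 or UEA-1 on adjacent sections.

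I also wonder about early T-cell progenitors, which can be CD3-negative and express GATA-3 and IL-7Rα, and which enter near the corticomedullary junction. They could contribute to the IL-7Rα-based count. However, the earliest have little IL-7Rα, and later stages move outwards through the cortex, so they would poorly explain a medullary concentration, especially one also seen with ICOS.

I would conclude that putative ILC2 preferentially reside in and around the medulla in these mice, and that this is the likeliest location in the normal adult thymus too. Wild-type sections would confirm that extension and settle the finer position. Proximity alone would not show that ILC2 depend on medullary signals.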